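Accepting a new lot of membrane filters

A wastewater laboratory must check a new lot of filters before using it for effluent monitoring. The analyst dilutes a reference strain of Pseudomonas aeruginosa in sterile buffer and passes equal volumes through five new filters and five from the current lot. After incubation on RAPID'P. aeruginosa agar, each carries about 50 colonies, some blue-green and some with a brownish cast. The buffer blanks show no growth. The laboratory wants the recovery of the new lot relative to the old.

A colony growing on a membrane is not necessarily able to grow on the selective agar below. This matters in water with heavy background flora. With treated effluent, about a quarter of presumptive colonies fail when restreaked directly on this medium, while almost all P. aeruginosa regrow, so restreaking cheaply removes false positives. Colour needs care there too, since most true colonies are brown-tinged and purely blue or green ones are mostly other species.

Here, however, the filters received one known strain in sterile buffer, and the blanks are clean. There is no background flora to produce false positives. Every colony can be taken as the reference organism, whatever its shade, and restreaking would cost a day with nothing to remove.

The analyst should therefore count in the ordinary way. Average the colonies per filter for each lot, then calculate relative recovery as 100 × (mean count on the new lot)/(mean count on the current lot). Compare this with the laboratory's acceptance limit, allowing for scatter among replicates. No deduction for unconfirmed colonies is needed.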